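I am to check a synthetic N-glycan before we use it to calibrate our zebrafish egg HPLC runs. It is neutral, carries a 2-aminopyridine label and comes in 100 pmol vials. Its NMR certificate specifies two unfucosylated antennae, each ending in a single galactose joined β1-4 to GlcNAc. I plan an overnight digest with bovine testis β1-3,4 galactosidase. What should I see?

Sialic acid covering the galactose would be most people's worry, but this glycan is neutral.

I am, though, letting one selective reagent report on a whole class of residue. That goes wrong when some members sit in surroundings the reagent cannot recognise, and so pass as missing. In real zebrafish egg glycans, galactose can sit on another galactose. This Galβ1-4Gal cap resists the bovine enzyme and shields the antenna's fucose from α1-3,4 fucosidase, so a motionless peak cannot prove absence.

That trouble requires a cap, and the certificate excludes one. Both galactoses sit on GlcNAc, the enzyme's ordinary substrate. I'll run the usual digest beside an inactive-enzyme control and expect the peak to move to the position of a glycan two galactoses shorter, a loss of 324 Da. An intermediate peak would mean incomplete digestion, and I would incubate longer.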